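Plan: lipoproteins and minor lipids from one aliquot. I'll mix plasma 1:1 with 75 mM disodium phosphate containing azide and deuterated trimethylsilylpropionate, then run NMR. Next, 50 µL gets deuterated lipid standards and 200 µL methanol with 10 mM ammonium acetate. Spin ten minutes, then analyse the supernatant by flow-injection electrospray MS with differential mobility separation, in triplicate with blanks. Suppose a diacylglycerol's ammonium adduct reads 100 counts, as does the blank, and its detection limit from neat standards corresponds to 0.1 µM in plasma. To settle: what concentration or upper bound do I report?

The NMR buffer goes into the electrospray with no desalting step. After 1:1 mixing, the sample holds 37.5 mM phosphate and about 145 mM sodium, half from buffer and half from plasma. Fivefold dilution with methanol gives nominally 7.5 mM phosphate and 29 mM sodium, against 8 mM ammonium. Some sodium phosphate will precipitate, but there is no phase separation or chromatography to remove the remaining salt.

That is enough to matter. Millimolar nonvolatile salt suppresses electrospray, and diacylglycerols readily bind sodium, which draws signal away from the ammonium adduct being monitored. Plasma phospholipids arriving at the same time add further suppression. Differential mobility acts after ionization, so it cannot restore ions that never formed. Recovery of a neutral lipid in roughly 80% methanol may also be incomplete. All of these push toward a false negative.

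A matched deuterated standard can correct proportional losses when the analyte is measurable, but here there is no signal above blank to correct. For illustration, if response falls tenfold with unchanged noise, the detection limit becomes about 1 µM, and a real 0.5 µM could look blank. Triplicates would all share that loss.

Report "not detected; detection limit in this matrix not established." Neither zero nor less than 0.1 µM is justified.

To get a bound, first compare the deuterated diacylglycerol's signal, if one is in the mix, with the same amount in neat solvent. That gives a rough measure of the loss. Then spike buffered plasma before extraction with a series equivalent to about 0.1 to 10 µM in the original plasma, allowing for the tenfold overall dilution. The lowest reliably detected level is the bound to report. If it is too high to be useful, reserve plasma before adding NMR buffer and use an MTBE extraction to leave the salts in the aqueous phase.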